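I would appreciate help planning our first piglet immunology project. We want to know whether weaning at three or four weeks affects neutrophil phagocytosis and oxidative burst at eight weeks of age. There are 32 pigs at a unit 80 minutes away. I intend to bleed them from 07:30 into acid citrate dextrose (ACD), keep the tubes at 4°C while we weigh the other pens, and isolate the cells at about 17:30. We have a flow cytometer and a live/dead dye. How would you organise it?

Rebuild the day so that isolation is under way by 10:30. Your current plan leaves short-lived cells sitting for ten hours. In cattle, chilling does not prevent apoptosis, and neither ACD nor EDTA keeps neutrophils fit for a working day. Around one in five is dead or dying at six hours, and losses grow from there. I am borrowing the three-hour limit from modest evidence in healthy heifers, so you must confirm it in pigs.

1. Work out how long you can spend bleeding. Take three hours and subtract your 80-minute drive, 20 minutes for packing and handover, and a 20-minute cushion. You have one hour.
2. Pay someone to drive the blood back while you weigh, and have a labmate ready to receive it. Spread the pigs over several mornings if necessary. Without a driver, either set up isolation at the unit or take blood just before you go, always at the same point in the feeding schedule.
3. Mix both weaning groups evenly through every session, and note collection and isolation times for each pig. Even short holds can alter measured phagocytosis.
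4. Use annexin V with propidium iodide, since a live/dead dye alone passes cells in early apoptosis. Find the neutrophils with a porcine granulocyte marker and keep the scatter gate wide, rejecting just debris. Percentage viability is 100 times the double-negative neutrophil count divided by the total neutrophil count.
5. Choose a glucose level for the medium and state it in your methods. Glucose may lift the burst enough to disguise a weaning effect, so you could run both glucose-free and 7.2 mM conditions.
6. Pilot all this first. Isolate one tube per pig without waiting and its partner after your longest planned hold. Compare function, and see how many separate preparations clear 80% viability. Tighten the schedule if they deteriorate, and extend it only if you have shown that longer storage works.

When the real data arrive, inspect every outcome against holding time before attributing a difference to weaning age.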